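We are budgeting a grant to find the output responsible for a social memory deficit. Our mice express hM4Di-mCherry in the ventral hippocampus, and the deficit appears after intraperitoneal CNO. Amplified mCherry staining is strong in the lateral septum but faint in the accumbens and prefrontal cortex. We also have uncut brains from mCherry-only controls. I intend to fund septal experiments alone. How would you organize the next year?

Settle the candidate list before committing the money. Faint fusion staining means little detectable receptor, even with amplification. Accumbens and prefrontal axons could be plentiful, and CNO acting at their cell bodies could have reduced their output too.

Start by cutting the control brains, provided their serotype, promoter, titer, volume, coordinates and expression time are comparable. Verify that the same hippocampal populations are labeled, then process and image target sections from both groups identically. Evidence for narrower fusion labeling is limited, and this will show whether it occurs in your circuit.

If both maps favor the septum, your priority is reasonable. If free mCherry reveals substantial additional targets, budget for those as well, although labeling alone does not prove that they were inhibited.

Next, test each candidate by injecting a retrograde Flp vector into the target and Flp-dependent hM4Di into the ventral hippocampus, then repeating the memory task. Collaterals of those neurons remain exposed, so reserve funds to measure transmitter release, with and without CNO, wherever you intend to claim no effect.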